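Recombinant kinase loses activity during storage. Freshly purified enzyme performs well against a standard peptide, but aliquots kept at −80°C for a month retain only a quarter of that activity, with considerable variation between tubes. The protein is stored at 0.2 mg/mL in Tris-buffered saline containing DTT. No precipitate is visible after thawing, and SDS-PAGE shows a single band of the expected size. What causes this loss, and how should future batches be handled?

The likeliest cause is freezing damage to a dilute enzyme with no cryoprotectant. Ice surfaces and concentrated salt unfold the protein, and differences in freezing rate explain the variation between tubes. Inactive protein can remain soluble and look normal on SDS-PAGE. Adsorption to the tube is the next suspect, particularly with small aliquots, followed by cysteine oxidation as the DTT decays.

To tell these apart, thaw three tubes, spin them hard, and measure both activity and soluble protein by Bradford assay. Missing protein suggests adsorption or pelleted aggregates, while full recovery with low activity suggests unfolding or oxidation. If 30 minutes on ice with 5 mM fresh DTT restores activity, oxidation contributes. Size exclusion will reveal soluble aggregates.

For the next batch, I would do the following:

1. Exchange into 25 mM HEPES pH 7.5, 150 mM NaCl, 10 to 20% glycerol and 1 mM TCEP. HEPES shifts less with temperature than Tris, and TCEP outlasts DTT.
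2. Concentrate to at least 1 mg/mL if solubility allows. Otherwise, add 0.5 mg/mL BSA or 0.01% Brij-35, provided downstream work tolerates it.
3. Flash freeze single-use aliquots of 20 to 50 µL in low-binding tubes in liquid nitrogen on the day purification finishes. Store them away from the freezer door.
4. Thaw quickly in your hand, mix gently and move to ice. Make working dilutions just before use in buffer containing BSA.
5. Assay before freezing and after one day, one week and one month, using the same peptide lot and freshly thawed ATP. An immediate drop implicates freezing itself, whereas a gradual decline suggests oxidation or freezer temperature swings.

Keep a portion in 50% glycerol at −20°C as well, where it stays liquid, as your fallback if this kinase cannot tolerate freezing. The existing aliquots may serve for preparative phosphorylation if you pool and reassay them, but I would not use them for kinetics.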